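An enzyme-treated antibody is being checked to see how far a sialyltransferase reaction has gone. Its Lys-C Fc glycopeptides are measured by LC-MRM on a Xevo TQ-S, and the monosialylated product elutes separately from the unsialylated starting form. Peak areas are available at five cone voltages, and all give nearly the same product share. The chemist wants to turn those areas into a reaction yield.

Suppose N product molecules enter the source and a fraction f lose their sialic acid. With equal responses, the surviving area P is proportional to N(1 − f). The fragments give an area D, proportional to Nf, in the starting form's channel. They appear at the product's retention time because they formed after the column. Thus F = D/(D + P) estimates f, and using P alone understates the yield.

Agreement across cone voltages shows only that f does not depend on the cone. Any constant f, however large, gives that agreement.

To shrink f, change what controls it. In this source, that can be desolvation temperature and gas flow, with a smaller contribution from capillary voltage. Center a three-factor design near 400 °C, 400 L/h and 3 kV, replicate the center, and fit F and P to the factors and their interactions. Take the lowest F that leaves P adequate. If neither cone nor offset moves F, set both for sensitivity.

Real responses are unequal, so finish by calibrating against released-glycan fluorescence. Other backbones may behave differently, which measuring F will reveal.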